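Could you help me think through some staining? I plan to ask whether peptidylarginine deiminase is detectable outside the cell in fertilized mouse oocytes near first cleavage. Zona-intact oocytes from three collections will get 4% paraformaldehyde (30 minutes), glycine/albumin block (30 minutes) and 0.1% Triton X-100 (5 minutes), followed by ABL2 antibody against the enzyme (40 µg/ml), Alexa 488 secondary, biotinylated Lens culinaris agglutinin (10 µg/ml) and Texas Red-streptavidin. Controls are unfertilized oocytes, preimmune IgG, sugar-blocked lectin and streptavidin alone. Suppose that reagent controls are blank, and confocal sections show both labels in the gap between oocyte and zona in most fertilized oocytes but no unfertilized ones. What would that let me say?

The gap between oocyte and zona is the perivitelline space, which lies outside the plasma membrane and can be distinguished from the cortex in confocal sections. Could Triton have moved intracellular enzyme there? That would require protein to escape after 30 minutes of cross-linking and then lodge in the gap, and to do so only in fertilized oocytes. Unfertilized ones receive the same detergent with their cortical granules still full, yet show nothing there. Any extraction of secreted material would weaken your signal, and newly exposed intracellular antigen would appear within the cell outline. Permeabilization is therefore not a credible source of this pattern.

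The blank controls argue against nonspecific IgG, lectin or streptavidin binding, and the lectin marks cortical granule exudate in the same compartment.

You could say that peptidylarginine deiminase, as recognised by ABL2, is detectable outside the cell, in the perivitelline space of most fertilized oocytes near first cleavage, consistent with its release from cortical granules at fertilization.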